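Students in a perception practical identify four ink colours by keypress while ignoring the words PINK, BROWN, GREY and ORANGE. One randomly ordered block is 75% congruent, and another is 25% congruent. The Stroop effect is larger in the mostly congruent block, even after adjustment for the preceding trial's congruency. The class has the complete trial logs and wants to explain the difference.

Suppose each word retrieves its latest response, saving b milliseconds if that response is needed again. With k colours and congruent proportion p, congruent trials match with probability p, and incongruent trials with probability (1 − p)/(k − 1). These gaps, 2/3 and zero here, generate an interaction of 2b/3. Previous-trial covariates miss matches from further back.

So, before exclusions, find each word's last occurrence within participant and block. Code response match as ±0.5 and add it to the multilevel `cong * block_type` model. If the interaction vanishes, retrieval suffices. Published evidence is mixed, so check for shrinkage near 2b/3.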